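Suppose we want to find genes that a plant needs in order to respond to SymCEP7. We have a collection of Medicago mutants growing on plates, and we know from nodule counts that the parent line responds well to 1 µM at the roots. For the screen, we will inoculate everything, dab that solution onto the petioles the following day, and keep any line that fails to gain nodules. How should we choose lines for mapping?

As designed, even the parent would fail your screen. Delivered to petioles, 1 µM makes nodules fewer and later. At 100 nM you see no change, and the gain you want lies between 10 pM and 10 nM. So first test the parent at tenfold steps from 1 pM to 1 µM, then screen at a confirmed promoting dose, normally 10 nM, against each line's water control.

Move treatment to inoculation day, too. Shoots need none of the roots' two-day head start, but waiting a day appears, on limited evidence, to forfeit the boost.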